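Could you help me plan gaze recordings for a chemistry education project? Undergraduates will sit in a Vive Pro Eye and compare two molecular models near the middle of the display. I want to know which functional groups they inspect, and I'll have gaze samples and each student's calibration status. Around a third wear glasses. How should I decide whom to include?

Don't decide on the first calibration. Hands-on experience, though informal, is that glasses bend the lower rubber flaps across the tracker's illuminators without necessarily spoiling the picture. Warm the headset until nothing fogs, turn those flaps down, and calibration generally goes through. If it doesn't, check both, reseat and repeat.

Students in glasses will still give more offset and scattered gaze. At every sitting, show head-fixed targets spanning the models' locations and depths, and calculate the angular error's mean and standard deviation. Include those whose errors are small enough to separate the functional groups.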